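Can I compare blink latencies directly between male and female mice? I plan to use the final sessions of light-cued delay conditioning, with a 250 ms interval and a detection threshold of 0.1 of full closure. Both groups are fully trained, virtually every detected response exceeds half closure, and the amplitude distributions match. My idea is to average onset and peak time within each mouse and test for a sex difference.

Yes, you can. Extra care is warranted when one group learns poorly and many of its detections barely clear the threshold. Anecdote suggests that some such movements are random, and they might create the appearance of a timing deficit. In that case you would compare fits with and without amplitude and estimate false detections.

Your responses are nearly all above half closure and equally large in both sexes, so small twitches cannot be driving the comparison. Go ahead with your per-mouse averages, and report the differences with confidence intervals.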